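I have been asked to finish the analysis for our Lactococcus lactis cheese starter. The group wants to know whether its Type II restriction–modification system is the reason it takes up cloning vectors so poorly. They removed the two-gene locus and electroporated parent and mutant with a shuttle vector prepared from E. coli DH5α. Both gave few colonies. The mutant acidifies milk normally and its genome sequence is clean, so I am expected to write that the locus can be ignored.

The deletion took the methyltransferase too. Losing methylation can derepress a nuclease that attacks methylated DNA, and our DH5α vector carries Dcm marks. One strong barrier may have replaced another. That needs no extra mutation and spares the mutant's chromosome, so the sequence and milk tests cannot reassure me. Nobody knows how common this is, so I should check.

First I need a strain with only the endonuclease inactivated. Its transformants per microgram divided by the parent's, using vector with unprotected sites, is the fold restriction. I will calculate the interval on log efficiencies.

Next I will give all three strains vector prepared from E. coli, the parent and the full deletion. If the full deletion strongly prefers its own vector to the parent's, I will suspect methylation-dependent restriction. Expressing the methyltransferase while growing its competent cells should then help methylated DNA, relative to an empty-vector control, and leave its own preparation unaffected.

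Today I can write only that net transformation was unchanged and the locus's contribution is undetermined.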